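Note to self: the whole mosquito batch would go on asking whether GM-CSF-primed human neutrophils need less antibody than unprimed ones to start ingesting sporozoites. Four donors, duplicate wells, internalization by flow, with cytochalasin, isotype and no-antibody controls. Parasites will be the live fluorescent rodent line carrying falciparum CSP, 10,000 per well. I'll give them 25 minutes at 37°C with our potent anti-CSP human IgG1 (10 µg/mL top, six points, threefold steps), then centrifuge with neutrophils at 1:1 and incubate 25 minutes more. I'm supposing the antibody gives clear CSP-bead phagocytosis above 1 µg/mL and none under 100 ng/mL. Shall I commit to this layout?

Six threefold steps give 10, 3.3, 1.1, 0.37, 0.12 and 0.04 µg/mL. That brackets the bead transition, although only one point lies below 100 ng/mL. Four donors, two priming states and duplicates already require 960,000 sporozoites before controls, so a misplaced series would be expensive.

Donor variation is tolerable because priming is compared within donors. Cytochalasin addresses surface binding, and the isotype and no-antibody wells reveal any rise in background uptake with GM-CSF. But all of these could behave while the curves show no usable onset. How?

The range is borrowed from beads, and a sporozoite is a very different target. It carries a dense CSP coat with many repeat epitopes per molecule, which favours avid binding and closely packed Fc regions. With only 10,000 targets per well, there may also be much less antigen competing for antibody than in a bead assay. Uptake could therefore be well under way at 40 ng/mL, and priming is expected to push the onset lower still. Both curves would then start above the threshold you want to compare.

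Could the error run the other way? Live sporozoites shed cross-linked CSP, and 25 minutes at 37°C gives them time to discard bound antibody before meeting a neutrophil. A potent antibody may also damage them and reduce their fluorescence at high doses. Either could weaken or bend the curve, and neither would show in wells lacking specific antibody. These are risks of uncertain size, but together they make the bead result a poor guide to where six points belong.

Do not commit the batch yet. Dissect a few mosquitoes a day or two early and run one donor, primed and unprimed, in tenfold steps from 10 µg/mL to 0.1 ng/mL, with no-antibody wells. If both onsets fall comfortably within your present range, keep the layout. If they fall lower, recentre the series so that two points sit at the primed baseline. If uptake is weak throughout or collapses at high doses, opsonize on ice and confirm a usable curve before spending the remaining mosquitoes.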